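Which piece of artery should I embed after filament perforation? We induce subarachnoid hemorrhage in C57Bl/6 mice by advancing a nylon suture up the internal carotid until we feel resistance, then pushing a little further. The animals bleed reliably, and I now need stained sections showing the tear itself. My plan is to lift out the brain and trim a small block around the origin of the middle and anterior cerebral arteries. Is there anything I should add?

In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial internal carotid artery (ICA), before reaching the bifurcation. The vessel bends sharply just inside the skull, and a stiff filament probably carries straight on. Your block could miss most tears, so start collecting at the carotid canal.

The evidence is limited, and the site varies between animals and probably with strain or filament size. Check yours in freshly euthanized pilots. Advance about 2 mm past resistance, which may simply mark the bend, and leave the filament in place. Open the skull laterally from the foramen magnum, remove the calvarium and ease the brain back by pressing gently on the cerebellum. Record the exit, then cut the filament before removing the brain.

In study animals, cut the ICA flush with the canal's inner opening under direct vision. Keep everything through the bifurcation, including a middle cerebral stump and the proximal anterior cerebral artery. Section from the proximal end, looking for a breach with intact vessel on both sides. If it is missing or touches the edge, examine the stump in the skull base.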